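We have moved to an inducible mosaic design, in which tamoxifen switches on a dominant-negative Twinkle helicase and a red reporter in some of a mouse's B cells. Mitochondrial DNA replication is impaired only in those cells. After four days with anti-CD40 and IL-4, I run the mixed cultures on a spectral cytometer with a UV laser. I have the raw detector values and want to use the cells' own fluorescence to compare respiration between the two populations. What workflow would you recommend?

Build the comparison around the response to oligomycin, because the baseline can mislead. A sudden respiratory block accumulates NADH and lowers the optical redox ratio, FAD/(NAD(P)H+FAD). With a lasting replication defect, activated B cells can instead miss nearly all their normal NAD(P)H gain. FAD holds steady or rises, giving a higher ratio despite less respiration.

1. Prepare resting and activated cultures. In each, compare reporter-positive cells with their unrecombined, reporter-negative neighbors within matched surface-marker subsets.
2. Hold aliquots for 45–60 minutes in glucose-free and glucose-containing media. Keep the acquisition temperature constant.
3. Use 355 nm excitation and the raw detectors closest to 450/50 for NAD(P)H and 560/40 for FAD, without subtracting autofluorescence. Verify that the reporter and antibodies affect neither band. Compute the ratio from medians and show both intensities beside it.
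4. Take a baseline, add oligomycin titrated around 10 µM, and reread until stable. Respiring cells gain NAD(P)H. A high ratio that comes with almost no gain suggests defective respiration.
5. Give a separate starved aliquot 10 mM glucose. Rising NAD(P)H and a falling ratio demonstrate glucose use. Compensating mutants may respond more strongly, so the medium can change the gap between populations.
6. Follow oligomycin with about 5 µM FCCP, which should undo the rise in controls. If you then add rotenone and antimycin A at 1 µM each, read several times, since mutants can briefly overshoot.
7. Sort both populations and measure oxygen consumption. The ratio can follow respiration through drug additions in one population, but it cannot rank genotypes.

The reversal rests on few replicates in mouse B cells, and results from other labs are mixed. Establish its direction and size from your internal controls. You will also need biochemical assays to distinguish NADH from NADPH, or a smaller pool from a more oxidized one.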